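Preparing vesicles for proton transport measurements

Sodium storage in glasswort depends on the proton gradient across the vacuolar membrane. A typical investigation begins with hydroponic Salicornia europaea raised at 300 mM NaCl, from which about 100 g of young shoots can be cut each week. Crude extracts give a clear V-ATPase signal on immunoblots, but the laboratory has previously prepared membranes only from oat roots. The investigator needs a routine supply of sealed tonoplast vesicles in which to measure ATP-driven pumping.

Establish where the tonoplast bands before adopting a routine. Conventional recipes collect it above about 22% (w/w) sucrose, or 1.09 g/mL. In shoots of the related S. bigelovii, it lies nearer 26–31%, or 1.11–1.13 g/mL, and such recipes would lose most of it. This range is inferred from fraction positions in one species, with pumping untested, so local measurements take precedence.

1. Measure the osmolality of shoot sap and match the homogenization buffer to it with sucrose. Hold EDTA and magnesium constant between preparations, since attached ribosomes make endoplasmic reticulum denser. Avoid carbonate washes and urea, which open vesicles and inactivate pumps.
2. Prepare microsomes and load them on a continuous 20–45% sucrose gradient. Spin for about 14 hours at 100,000 × g and 4°C.
3. Divide the gradient into about twelve equal fractions and read each in a refractometer. At 20°C, density in g/mL is approximately 0.998 + 0.0038w + 0.000017w², where w is percent sucrose by weight.
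4. Probe every fraction for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoid). Bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll are the respective substitutes. Include endoplasmic reticulum and mitochondrial markers, because deeper cuts risk more contamination.
5. Calculate each fraction's share of total tonoplast marker alongside its activity per milligram. A light band may look pure yet contain very little of the tonoplast.
6. Pool the peak. For later batches, pour one layer slightly lighter than the peak over one slightly denser, and recover their interface.
7. Verify that the vesicles are sealed and active. ATP should quench the fluorescence of a pH probe such as quinacrine, bafilomycin should prevent this, and ammonium should reverse it.

When calibration must wait, an untested starting point is 22–24% over 32–34% sucrose, spun at 100,000 × g for two to three hours. Take the band between these layers, and retain the upper band and pellet until all three have been assayed.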